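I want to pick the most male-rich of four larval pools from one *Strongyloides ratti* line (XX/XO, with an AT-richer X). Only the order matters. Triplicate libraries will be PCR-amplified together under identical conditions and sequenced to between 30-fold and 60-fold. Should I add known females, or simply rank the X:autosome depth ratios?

Unequal depth needn't trouble you, since each ratio is calculated within one well-covered library.

You are, however, comparing unlike sequences after copying them, which can shortchange one. Amplified *S. ratti* females can give about 0.68 instead of 1, probably because the X is AT-richer. Not every lab finds this, so anyone reporting a percentage of males must check the female baseline first.

To change your decision, though, the bias would have to reorder the pools. Yours share a genome and a preparation, so it should multiply every ratio by the same factor, leaving the lowest still lowest.

Take your second option. Average each pool's three ratios, compare them against the replicate scatter as usual, and choose the pool with the lowest.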